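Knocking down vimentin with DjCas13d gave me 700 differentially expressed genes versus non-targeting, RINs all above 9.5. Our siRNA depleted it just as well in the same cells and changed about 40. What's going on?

My best bet is collateral cleavage. Once activated by its target, Cas13 also cuts bystander RNAs, and vimentin is often abundant enough for DjCas13d to shift hundreds of genes. It can do so while leaving rRNA intact, so a high RIN doesn't exclude it, and a non-targeting guide never activates the enzyme.

Guide-specific off-targeting comes next, followed by a difference in statistical power. Compare fold changes at matched depth and replicate number, and look for stress genes rising and mitochondrial transcripts appearing to rise, since they are sheltered from Cas13.

Then test about ten of the Cas13-only genes by qPCR, adding spike-in RNA per cell because reference genes can fall too:

- Try two more vimentin guides. Shared changes at similar knockdown suggest collateral activity, while changes unique to the original mean you should replace that guide.
- Target highly expressed GFP, leaving vimentin alone. Reproducing the signature strongly supports collateral cleavage.
- If you have vimentin-null cells, try the original guide there. Collateral effects triggered by vimentin should disappear, while off-target effects persist.

If you need Cas13, try the same spacer with hfCas13d, which usually depletes abundant targets about as well with far fewer bystander changes. Results vary between labs, so check that those ten genes return to baseline at similar knockdown. An earlier harvest may help, but don't rely on lowering DjCas13d expression, since even weak activity can distort the transcriptome.

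Otherwise, for this target I'd use siRNA, confirmed with a second siRNA or CRISPRi. For now, treat the genes that move the same way with both methods as your best vimentin candidates.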